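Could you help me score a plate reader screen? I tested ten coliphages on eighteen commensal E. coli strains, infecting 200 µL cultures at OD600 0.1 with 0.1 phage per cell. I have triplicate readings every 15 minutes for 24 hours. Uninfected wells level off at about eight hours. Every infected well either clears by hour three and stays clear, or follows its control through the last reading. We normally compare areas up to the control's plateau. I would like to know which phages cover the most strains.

Your normal calculation is suitable. Ending at the plateau understates host range when a phage lyses cultures only after the control has stopped growing, as certain jumbo phages do. That is the reason for scoring some screens over a whole day. You have already watched for a whole day, however, and every culture that cleared did so about five hours before the plateau. A longer integral would identify the same susceptible strains.

1. Subtract the medium blank, and find the time at which each strain's uninfected wells enter stationary phase.

2. Integrate the infected and uninfected curves from infection to that time, using the same endpoint for both.

3. Divide the infected area by the mean control area for that strain, and average the triplicates. One minus this ratio is the usual local virulence score.

4. Treat a ratio below 0.8, which is a score above 0.2, as a hit. This is a working threshold, so compare your control replicates with each other to make sure that ordinary scatter cannot reach it.

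5. Rank the ten phages by their number of hits among the eighteen strains. If you also want timing, note when each cumulative ratio first goes under 0.8.

6. Verify the hits by plating serial dilutions. Use purified phage if you can, because crude lysates may carry other antibacterial substances. Expect some disagreement between plates and wells, since liquid tests can overlook siphoviruses and phages that make turbid plaques.

7. If you intend to combine phages, pick those that fill each other's gaps, and sequence them early so that you can exclude temperate ones.

In your report, state the dose and the integration endpoint, and mention that the remaining readings showed no further lysis. The ranking then describes coverage of this panel under your culture conditions.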